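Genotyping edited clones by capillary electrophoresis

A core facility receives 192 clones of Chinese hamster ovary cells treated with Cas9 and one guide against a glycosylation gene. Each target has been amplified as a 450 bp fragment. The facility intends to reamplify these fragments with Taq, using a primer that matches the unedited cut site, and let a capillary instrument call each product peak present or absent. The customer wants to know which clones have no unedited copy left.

A peak need not represent an unedited allele. At the usual 1.5 mM MgCl₂, Taq can extend a wild-type primer on small indels, so fully edited clones may be discarded.

First calibrate two variables on parental cells and sequenced mutants, including a one-base indel. End the 20-base primer just before the PAM or on its first base. Run an annealing gradient in ordinary master mix, where heat alone can suffice at 16–30 cycles. Laboratories disagree on whether it does, so check your locus and titrate magnesium too.

Supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. Hold dNTPs at 200 µM and first-round product at 0.5–1 ng per 25 µl. Run 40–45 cycles, annealing near or above the Tm. Work just above the concentration at which the parental peak vanishes, requiring three positive repeats and flat mutant traces. This narrow window often lies around 0.8–1.0 mM and can still reveal about 1% wild type, which a dilution series should confirm.

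Then run clones under standard and selective conditions, and sequence those with a first-round product but no selective peak.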